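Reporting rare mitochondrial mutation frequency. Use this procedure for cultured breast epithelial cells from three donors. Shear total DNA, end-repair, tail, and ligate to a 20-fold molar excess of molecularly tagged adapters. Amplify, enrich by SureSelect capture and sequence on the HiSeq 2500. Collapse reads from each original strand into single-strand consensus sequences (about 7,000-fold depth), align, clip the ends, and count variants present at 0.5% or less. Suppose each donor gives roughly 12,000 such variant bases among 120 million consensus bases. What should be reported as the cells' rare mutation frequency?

A single-strand consensus is built from reads descended from one original DNA strand. It removes sequencer errors and most later PCR errors, because these appear in only some family members. It cannot reliably remove damage already in that strand, which can be miscopied from the first cycle and inherited by the whole family. Oxidised guanine, generated during extraction and shearing, reads as G to T, and deaminated cytosine reads as C to T. Clipping removes many end-repair errors but leaves internal lesions.

The arithmetic gives 12,000 divided by 120 million, or 1 × 10⁻⁴ per base. That is roughly the artefact background of single-strand consensus sequencing, whereas true rare mitochondrial mutations are expected at very roughly 10⁻⁶ to 10⁻⁵. Damage could therefore account for most of the count. Agreement among donors offers no reassurance, since all three samples went through the same preparation, and the 0.5% ceiling retains precisely these scattered events.

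Do not report 1 × 10⁻⁴ as the cells' mutation frequency. It can be given only as the single-strand consensus variant frequency, an approximate upper bound that includes damage.

To obtain the mutation frequency, pair the consensus sequences from the two complementary strands of each original molecule and accept a variant only when both agree. A real mutation is present in both strands, while a lesion almost always affects one. If the adapters carry duplex tags, this can be done with the existing reads, at substantially lower depth. Otherwise, remake the libraries with duplex adapters. An excess of G to T over its reciprocal C to A in the original strands would support damage, but cannot supply an accurate correction.

For each donor, report duplex-confirmed rare variants divided by total duplex bases, with the counts and a confidence interval. Expect a value several-fold to tens of times lower.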